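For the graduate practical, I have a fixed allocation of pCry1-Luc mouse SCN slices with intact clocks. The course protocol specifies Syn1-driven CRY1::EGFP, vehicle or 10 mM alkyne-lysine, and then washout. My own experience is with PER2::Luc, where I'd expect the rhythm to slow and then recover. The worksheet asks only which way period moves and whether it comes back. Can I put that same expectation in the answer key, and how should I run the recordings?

Write "period lengthens, then returns towards baseline after washout" in the key. Added CRY1 does that in both lines, so my PER2::Luc experience supplies the right answer.

Changing lines would matter if I were borrowing a number of hours or looking for the lowest working dose. The pCry1-Luc response can be up to about an hour larger, and it appears at 1 mM, where PER2::Luc shows nothing. But the worksheet asks only about direction and recovery, and the specified 10 mM works in both. I can follow the ordinary protocol.

First, I'll transduce the slices and allow the usual time before recording. Then I'll collect enough baseline cycles to fit a stable period for each one, setting aside any that are unhealthy before I assign treatments.

Next, I'll allocate slices at random to vehicle or alkyne-lysine. I'll put somewhat more of my allocation into the treated group, since some pCry1-Luc rhythms flatten too much at this dose to give a period. Both groups get the same handling and the same length of recording.

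After several treated cycles, I'll wash every slice into fresh medium, including the controls, and record for several more. That way the students can tell recovery apart from any disturbance caused by changing the medium.

For the analysis, they'll fit baseline, treatment and washout periods with the same settings, leaving out the transient just after each medium change. They'll subtract each slice's baseline from its two later values and compare treated slices with vehicle. Traces that can't be fitted will be listed as such, and never entered as zero change.

That comparison sits entirely within one line, so it needs no correction. I'll have them label their plots as pCry1-Luc results, and I'll print the key with reversible lengthening as the answer.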